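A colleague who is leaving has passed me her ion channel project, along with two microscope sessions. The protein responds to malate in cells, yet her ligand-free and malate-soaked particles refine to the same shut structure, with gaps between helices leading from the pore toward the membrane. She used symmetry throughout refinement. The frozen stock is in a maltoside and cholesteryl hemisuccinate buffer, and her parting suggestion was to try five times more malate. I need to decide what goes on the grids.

What else in that buffer could bind where malate does? Cholesteryl hemisuccinate has a free carboxylate, and its sterol can sit in those gaps while the succinate engages the malate-coordinating arginines. That could leave both samples stuck with lipid in the pore. Adding malate is an unreliable cure, because the additive is far more concentrated in the micelle than the recipe implies.

So I will leave the stock frozen. After checking her maps for sterols reaching those arginines, I will make fresh protein that never meets the additive, even during solubilization, and alter nothing else. One session goes to that protein alone and the other to protein plus malate.

Her symmetric averages could also hide lopsided plugs. I will sort all four particle sets with equal care, without symmetry, on density in the pore and gaps. I am looking for an unplugged subset that malate enriches, even if its backbone shifts by just an ångström.

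The precedent is thin, so this remains a suspicion until tested. Should the fresh protein look like hers, membranes and voltage become the priority.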